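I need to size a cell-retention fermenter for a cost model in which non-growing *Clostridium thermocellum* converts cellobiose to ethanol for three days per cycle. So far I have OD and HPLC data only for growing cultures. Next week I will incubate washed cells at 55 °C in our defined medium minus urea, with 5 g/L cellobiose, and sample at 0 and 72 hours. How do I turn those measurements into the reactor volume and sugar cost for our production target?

Change the experiment before using it to size anything. Without urea, fermentation is likely to slow after a day and stop with about half the cellobiose untouched. Ammonium may be needed to activate pyruvate-forming enzymes, though that is unproven. Your model would treat this stall as the cells' capacity and call for too large a vessel.

1. Keep urea, phosphate and vitamins unchanged, and make sulfur the limiting nutrient. Drop sodium sulfate, swap bulk magnesium or ammonium sulfate for the chloride, and take cysteine from 0.1 down to 0.01 g/L. Trace metal sulfates can remain. Remove oxygen carefully, and do not add sulfide.
2. Wash growing cells anaerobically and resuspend them at an OD600 of 0.6 to 0.7.
3. Include a complete-medium control, which should reach an OD near 2.5 to 3, and a sulfur-limited control without sugar, which should make almost nothing from glycogen.
4. Follow the OD through about one doubling, and start the clock when it levels off. Supply more cellobiose if a pilot leaves too little at that point.
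5. Measure cellobiose, glucose, ethanol, acetate and lactate at least twice daily. Lactate becomes a major product under these conditions and affects your costs.
6. For each interval, take fermented cellobiose as moles consumed minus half the moles of glucose released. Ethanol yield is ethanol formed divided by that amount. Specific productivity is ethanol formed per liter divided by biomass concentration and duration.
7. Sum productivity × planned biomass concentration × duration across the intervals to get ethanol per liter per cycle. Do not extrapolate the initial rate, which falls rapidly at 55 °C and more slowly at 45 to 50 °C.
8. Divide the required ethanol per cycle by that sum to get working volume. Divide the same target by the overall yield to get sugar demand, then add sugar used for growth, released as glucose or discarded before pricing it.

Label these inputs as provisional values for sulfur-limited cells. The recipe rests on one laboratory's work, so check that activity lasts three days at your intended cell density.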